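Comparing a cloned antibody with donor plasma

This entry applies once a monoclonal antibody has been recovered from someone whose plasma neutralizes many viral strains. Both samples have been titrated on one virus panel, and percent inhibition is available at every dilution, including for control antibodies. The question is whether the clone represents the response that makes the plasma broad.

An antibody can share the plasma's specificity yet block under half of each virus population at saturation, leaving no IC50.

1. Fit plateau T, midpoint m and slope h freely, because IC50 tables hide partial activity.
2. If several plateaus lie near or below 50%, score every virus by absolute IC20 = m × [20/(T − 20)]^(1/h). Sensitivity requires reproducibly reaching 20% within tested doses.
3. Exclude noise by confirming that irrelevant antibodies yield no IC20 and weak ones stay narrow.
4. Compare IC20 with plasma ID50, since overlapping positives and a strongly negative Spearman correlation support a match despite poor IC50 coverage.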